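At a glance, I would have called a clean 50 kDa band pure antibody Fab. But my reading says that some heavy chains pair with each other instead of with light chains. These inactive dimers match Fab in size and stick to the same resin, inflating its apparent purity.

I would also have misread the small band that grows on focal adhesion kinase blots after DNA damage. It looks like a cleavage fragment, yet in some cells it is FRNK, a separately made protein identical to the kinase's tail. Both times, two molecules fit one position, and the expected one gets the credit.

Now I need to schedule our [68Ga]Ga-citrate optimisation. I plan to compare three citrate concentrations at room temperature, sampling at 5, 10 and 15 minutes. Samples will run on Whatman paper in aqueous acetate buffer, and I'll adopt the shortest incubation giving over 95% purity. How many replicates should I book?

My front peak is as anonymous as those bands, with gallium citrate the expected occupant and free gallium the possible impostor. In this system free gallium can give two peaks, near Rf 0.2 and 0.95, the second directly beneath the product. The migrating share is unknown, but if it were half, 90% purity would read as 95%. Every replicate could favour too short an incubation.

Other labs don't all agree, so I'll book a control session first, running eluate and product separately on paper and iTLC-SG. For the optimisation I'll use iTLC-SG in acetate, provided that eluate stays near 0.1, with nothing at the product's 0.9. A second iTLC-SG strip in acid-citrate-dextrose will measure colloid at the origin. Then I'll start with three independent preparations per concentration.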